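**Matching treatment strength to the material**

Certain peptide coatings are meant to guide the regrowth of tooth enamel. Testing them in concentrated calcium phosphate ought to save time, but can leave coated and bare teeth equally covered in disordered mineral, probably through spontaneous precipitation. Slower growth in artificial saliva reveals the coating's effect. Driving a process harder can thus yield less of what is wanted.

**Worked case**

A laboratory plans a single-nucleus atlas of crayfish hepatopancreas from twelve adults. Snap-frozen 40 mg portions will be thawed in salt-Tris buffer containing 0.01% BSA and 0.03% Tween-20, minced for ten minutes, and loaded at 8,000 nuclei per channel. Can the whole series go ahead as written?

The plan adopts a strong treatment without a milder comparison, and so cannot tell whether it has passed the point where damage outweighs benefit. Lysis is the counterpart of the concentrated bath, and intact nuclei of well-ordered crystals. Sound tissue could be dismissed as unusable, much as a sound coating is.

A pilot should come first. Frozen shrimp hepatopancreas sheds its nuclei as it thaws in buffer, and Tween-20 can destroy their usefulness, probably because nothing shields them any longer. For crayfish this is only a suspicion. Split a spare portion between the written method and a detergent-free version, with one minute of mincing, one of pipetting, and filtration at 40 µm followed by 20 µm. Stain both, and adopt whichever gives more free, smooth nuclei without blebs.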